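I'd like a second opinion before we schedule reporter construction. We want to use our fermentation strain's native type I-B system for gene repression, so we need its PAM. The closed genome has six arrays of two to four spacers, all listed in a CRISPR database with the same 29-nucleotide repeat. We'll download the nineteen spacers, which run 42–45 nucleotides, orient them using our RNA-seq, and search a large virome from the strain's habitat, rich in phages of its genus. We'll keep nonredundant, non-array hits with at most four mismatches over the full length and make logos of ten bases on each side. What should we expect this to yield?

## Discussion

Nineteen spacers is a small set, though a large virome rich in the right phages could supply enough matches for a short motif. RNA-seq should settle orientation, and excluding arrays and redundant hits removes the obvious false signals.

The lengths give me pause, however. A 29-nucleotide repeat is ordinary for type I-B, but I would expect spacers in the middle to upper thirties. Your repeat and spacer together span 71 to 74 bases, which also fits a 37-base repeat with spacers of 34 to 37. Array finders infer boundaries from agreement among repeat copies, and with only three to five copies, one degenerate terminal repeat can shorten the call. The leftover repeat bases then get filed as spacer. Seeing the same repeat in six arrays is some reassurance, but related arrays processed by the same software can share that error.

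If so, each query carries roughly eight bases that were never in the phage. These would contribute about six mismatches by chance, so even a perfect protospacer would usually fail your limit of four. For any survivors, the flank on the affected side would start about eight bases too far out. If that is the PAM side, the PAM would lie inside the alignment and be absent from the logo. A larger virome would not repair this.

As written, I therefore expect few or no hits and no trustworthy PAM. I think misplaced boundaries are more likely than not, although unusually long spacers remain possible.

Before scheduling construction, align the full repeat and spacer units from the genome and look for nearly invariant bases at either end of the listed spacers, allowing terminal repeats to differ. Reassign any such bases to the repeat, then run your search with the corrected spacers. That has a reasonable chance of revealing a short 5′ PAM to build the reporter around.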